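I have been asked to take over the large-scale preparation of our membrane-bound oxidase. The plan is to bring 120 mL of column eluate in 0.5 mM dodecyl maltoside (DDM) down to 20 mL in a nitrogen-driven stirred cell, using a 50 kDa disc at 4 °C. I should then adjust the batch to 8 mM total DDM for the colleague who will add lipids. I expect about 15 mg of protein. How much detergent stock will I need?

I should run buffer alone through this cell and measure the DDM left behind before calculating any addition.

It is tempting to compare the micelle mass with the disc's rating, but that predicts retention poorly. In centrifugal devices, concentrating protein-free 0.5 mM DDM four- to fivefold leaves it unchanged in a 50 kDa polyethersulfone Vivaspin and roughly triples it in a 50 kDa cellulose Amicon. Those figures don't tell me what a stirred cell will do, but they give me good reason to check.

First, I will concentrate the buffer sixfold at 4 °C with the same disc type, pressure and stirring. It must start at 0.5 mM, because starting concentration also affects retention. I will keep samples of the feed and retentate.

Next, I will assay both by proton NMR against 1 mM DSS, comparing integrals per proton and correcting for dilution. The one-proton maltoside signal at 5.34 ppm is detectable above about 0.2 mM, so I mustn't dilute the feed much.

The retention factor is cf = (final − initial) / [(n − 1) × initial], with n = 6. Zero means free passage, and one means complete retention. For matching runs, my first estimate of free DDM is initial × [1 + cf × (n − 1)].

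Multiplying by 20 mL gives the free amount, to which I add protein-bound detergent in the same units. That is usually under 2 g per gram of protein, so probably under 30 mg here, or about 60 µmol. Since this is substantial, and protein or lipid may change retention, I will confirm the total once on the real concentrate.

Finally, stock volume = (target concentration × volume before top-up − detergent amount present) / (stock concentration − target concentration).

I will reserve the cell for a buffer run and calculate the first batch's addition from its measured DDM.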